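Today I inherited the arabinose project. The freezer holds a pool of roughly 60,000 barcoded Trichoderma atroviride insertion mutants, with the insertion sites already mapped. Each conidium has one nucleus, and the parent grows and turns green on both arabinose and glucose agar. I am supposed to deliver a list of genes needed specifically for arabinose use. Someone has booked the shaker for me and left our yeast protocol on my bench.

Yeast cells separate and remix, but my germlings will tangle and fuse. A lucky few might dominate a flask. Whatever the true cause, I should expect replicate correlations around 0.1 from liquid mycelium and around 0.6 going from spores to spores on agar. I will cancel the shaker.

I will raise fresh conidia on rich agar with amino acids, nucleobases and vitamins, save a reference, and spread triplicate minimal plates containing 1% arabinose or 1% glucose. After about 84 hours at 28 °C, I will extract DNA from each replicate's mixed new conidia. Generally poor sporulators will drop on both sugars, so glucose filters them out.

I will keep insertions in the central 90% of coding regions, requiring three reads per barcode and twenty per gene across compared samples. Gene fitness is the mean barcode log2 ratio of final to reference relative abundance. Hits need fitness below −1.5 and fitness over standard error below −3, against both reference and glucose.

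Those expectations rest on little evidence, so my pilot must show agreeing replicates as well as depleted arabinose pathway mutants.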